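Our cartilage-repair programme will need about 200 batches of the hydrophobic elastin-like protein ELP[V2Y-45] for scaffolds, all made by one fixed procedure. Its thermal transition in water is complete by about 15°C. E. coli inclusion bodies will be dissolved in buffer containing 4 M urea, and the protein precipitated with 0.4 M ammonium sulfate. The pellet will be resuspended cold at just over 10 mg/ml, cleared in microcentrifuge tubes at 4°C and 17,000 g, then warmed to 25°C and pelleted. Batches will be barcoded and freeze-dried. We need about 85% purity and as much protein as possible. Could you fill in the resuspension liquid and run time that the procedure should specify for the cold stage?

The weak point is the assumption that the cold pellet contains only contaminants. A transition that is complete by 15°C begins below that, and ammonium sulfate carried over in the pellet will lower it further. At just over 10 mg/ml, this protein may have little margin at 4°C. Any that coacervates during clearing will be discarded with the debris, and the result would look just like poor expression or incomplete resuspension.

The liquid should therefore add no salt. Phosphate-buffered saline would narrow the margin and leave residue after freeze-drying. Retaining 4 M urea would help cold solubility, but it would also keep contaminants dissolved and raise the transition, jeopardising recovery at 25°C. Water dilutes the residual sulfate and preserves the easy warm precipitation on which the procedure depends.

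Run time is the less obvious source of loss. A centrifuge set to 4°C does not guarantee that temperature inside the tubes, since a rotor at 17,000 g generates heat. A customary spin of ten to thirty minutes allows more time both for warming and for small ELP aggregates to sediment. By contrast, dense debris of roughly half a micrometre or larger should cross a microcentrifuge tube in about two minutes.

The objection to a short spin is that finer contaminants will survive it. That would matter for a highly pure product, but the target is 85%, and inclusion-body isolation, salt precipitation and the warm spin all contribute to it. Soluble host proteins would not be removed by a longer run anyway. Barcoding and freeze-drying do not affect this choice.

Specify ice-cold deionised water and a 2-minute spin at 17,000 g and 4°C. Pre-chill the rotor, and transfer the supernatant immediately, because slight warming risks losing product to the pellet. I am fairly confident about water, and moderately confident that two minutes will preserve yield while meeting your purity target.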